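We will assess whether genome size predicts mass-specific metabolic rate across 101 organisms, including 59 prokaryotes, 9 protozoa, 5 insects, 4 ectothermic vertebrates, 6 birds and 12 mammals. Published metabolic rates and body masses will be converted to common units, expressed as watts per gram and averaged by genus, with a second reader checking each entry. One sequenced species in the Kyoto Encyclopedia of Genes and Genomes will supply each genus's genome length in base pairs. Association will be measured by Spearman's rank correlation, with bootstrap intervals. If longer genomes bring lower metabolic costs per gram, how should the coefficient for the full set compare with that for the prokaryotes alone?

Pooling widens your genome range from roughly 1–10 Mb to several gigabases, which would ordinarily make a real negative relationship easier to see. But it also changes what is being compared. With 59 prokaryotes among 101 organisms, and nearly all eukaryotic genomes ranking above theirs, that one division accounts for roughly 70% of the variance in genome rank. The pooled coefficient will largely reflect whether eukaryotes have lower rates per gram than prokaryotes.

Body mass follows the same division. It rises by roughly 12 to 18 orders of magnitude from bacteria to vertebrates, and within animal groups, metabolic rate per gram falls approximately as mass to the power of −0.25. That slope cannot be extrapolated across all life, because the groups have different baselines, but even a severalfold difference between microbes and animals would move many ranks. Size and the accompanying differences in organization could therefore give a sizeable negative coefficient with no effect of genome length at all. Your bootstrap intervals would not reveal this.

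Physiological state also matters. Growing and starved bacteria can differ in rate by tens of times or more, while resting birds and mammals overlap the lower microbial range. Using endogenous bacterial rates could thus greatly weaken the pooled trend, whereas using growth rates would strengthen it. Converting units does not remove that difference.

I would expect the full set to be more negative than the prokaryotes alone, particularly if the bacterial values come from active cultures. However, your hypothesis does not require that ordering, and you would expect it even if the hypothesis were false. The prokaryote coefficient is the more informative test and should itself be negative if you are right. Match temperature and physiological state, then fit log rate against log genome length with log mass and group included, allowing for relatedness. A negative genome effect that survives within groups would support your idea, while a stronger pooled correlation alone would not.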